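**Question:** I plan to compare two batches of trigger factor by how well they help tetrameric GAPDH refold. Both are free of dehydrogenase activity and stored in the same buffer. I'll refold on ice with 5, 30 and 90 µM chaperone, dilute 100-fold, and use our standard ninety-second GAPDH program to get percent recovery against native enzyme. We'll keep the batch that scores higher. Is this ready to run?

**Best answer:** Most people would ask about contaminating enzyme, but your batches have no such activity. I'd look instead at using a program meant for ready-made enzyme on samples that may need time to get going. Until you have waited long enough, a sluggish response and a small one look alike. People who measure the oxidative burst of white blood cells meet this with horse blood. For unknown reasons it peaks much later than reported for several other mammals, so their recording windows cut it off while it is still rising.

Your slow samples will be those richest in trigger factor. It can hold subunits that have all but finished folding, and after dilution it binds them again and again, postponing tetramer formation. The higher its concentration, the more recovery an initial rate overlooks. You might even throw away the batch with more functional chaperone because it produces the longer lag.

Record well beyond that lag, which can last upwards of ten minutes. Try both batches at 90 µM first, reading every 10–15 seconds for 30–60 minutes with plenty of substrate, and go longer if either trace is still steepening. Then find the steepest sustained straight stretch of each curve separately. Subtract the blank slope, divide by the corresponding value for an equal amount of native GAPDH, and compare the batches on that yield.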